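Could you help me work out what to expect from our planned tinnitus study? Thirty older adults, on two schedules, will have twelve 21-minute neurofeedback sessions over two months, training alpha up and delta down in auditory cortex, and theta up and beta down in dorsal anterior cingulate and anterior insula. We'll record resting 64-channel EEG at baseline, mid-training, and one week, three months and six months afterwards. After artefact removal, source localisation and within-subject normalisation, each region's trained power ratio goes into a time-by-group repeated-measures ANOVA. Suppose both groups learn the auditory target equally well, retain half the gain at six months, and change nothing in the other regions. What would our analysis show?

You should see a main effect of time on the auditory alpha/delta ratio, with no group effect or time-by-group interaction beyond chance. Both groups' ratios would rise through training, be highest around the one-week assessment, and fall back to about half that gain at six months. The cingulate and insular theta/beta ratios should stay essentially flat.

One might wonder whether using ratios could conceal learning, since proportional changes in both bands cancel. That would require the bands to move in the same direction, whereas you are training them in opposite directions, so their effects reinforce each other. For illustration, a 10% rise in alpha with a 10% fall in delta raises the ratio by about 22%. In the other regions, you have supposed that nothing changes, so there is nothing to conceal.

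Whether the time effect reaches significance depends on the gain relative to session-to-session variability. The six-month contrast with baseline will have about half the effect size of the one-week contrast, so it could miss significance despite real retention.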